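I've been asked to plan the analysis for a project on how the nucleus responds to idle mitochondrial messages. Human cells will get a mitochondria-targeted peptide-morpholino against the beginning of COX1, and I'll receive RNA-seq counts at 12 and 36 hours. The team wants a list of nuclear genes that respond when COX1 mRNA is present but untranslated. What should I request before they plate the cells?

The words "present but untranslated" contain two claims, and I need evidence for each. This kind of conjugate rapidly drains the COX1 mRNA pool in one human line. If that happens here, my gene list will describe cells short of both message and new protein.

For "untranslated," I'll request metabolic protein labeling in matched dishes. For "present," I'll examine COX1 counts and ask for RT-qPCR after DNase treatment, away from the binding sites, with nuclear and other mitochondrial references. Both harvests fall within the roughly two days when I'd expect untargeted mitochondrial RNAs to stay level. I also want peptide-only and internal-site (181–199) samples.

Could I blame any depletion on the lack of translation? That remains a hypothesis, as 5′ binding might itself interfere with processing or protection. A thiamphenicol arm would need its own pilot, with and without conjugate, given that ribosome-inhibitor findings disagree across labs. If the drug left COX1 RNA alone, I couldn't conclude that ours was an artifact.

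If both measurements fall selectively, I'll present the list as a response to COX1 silencing with mRNA depletion and drop the claim about idle messages.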